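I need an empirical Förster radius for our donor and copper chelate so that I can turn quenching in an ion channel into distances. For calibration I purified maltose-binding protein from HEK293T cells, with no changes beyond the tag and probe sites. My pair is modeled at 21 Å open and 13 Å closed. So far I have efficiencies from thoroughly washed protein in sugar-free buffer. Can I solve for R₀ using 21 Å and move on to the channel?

A quick calculation could overestimate R₀ by about 60% and inflate every channel distance with it. Wild-type pockets from these cells can stay closed through washing and ion exchange, apparently around a host ligand. Since R₀ = r[E/(1 − E)]^(1/6), entering 21 Å for a protein actually at 13 Å multiplies the answer by 21/13. Establish both states first.

1. Add maltose to an aliquot of your current protein. The evidence for carryover is slim and the ligand unidentified, so this check matters. If it switches fully, keep it. I expect little response.
2. Otherwise, rebuild with W340A to weaken the pocket. This is the essential change, because maltose's rapid release is no reason to think that more washing will remove a different ligand.
3. Make a second W340A construct with probes behind the hinge, where closure lengthens the distance, and matching controls without the acceptor site.
4. Titrate the labeled mutants. Expect a Kd near 280 µM and use 10 mM maltose for the closed state. Occupancy, [L]/(Kd + [L]), is then 97%, compared with 78% at 1 mM.
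5. For each state, divide donor fluorescence with acceptor by that without it. Divide this ratio by the control's ratio and subtract the result from one to obtain E.
6. Confirm that maltose raises E across the cleft and lowers it behind the hinge, with saturable changes of roughly the expected size. Only then assign 21 Å to the buffer sample.
7. Fit one R₀ to all four efficiencies, averaging 1/[1 + (r/R₀)⁶] over a Gaussian centered on each structural distance. Start with a full width at half maximum of 8 Å and repeat over 6–9 Å, since the width is assumed. Such spread explains a modestly reduced response, but not an absent one.

Carry the resulting range into your channel analysis, remembering that probe distances can differ from crystal β-carbon distances by a few ångströms.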